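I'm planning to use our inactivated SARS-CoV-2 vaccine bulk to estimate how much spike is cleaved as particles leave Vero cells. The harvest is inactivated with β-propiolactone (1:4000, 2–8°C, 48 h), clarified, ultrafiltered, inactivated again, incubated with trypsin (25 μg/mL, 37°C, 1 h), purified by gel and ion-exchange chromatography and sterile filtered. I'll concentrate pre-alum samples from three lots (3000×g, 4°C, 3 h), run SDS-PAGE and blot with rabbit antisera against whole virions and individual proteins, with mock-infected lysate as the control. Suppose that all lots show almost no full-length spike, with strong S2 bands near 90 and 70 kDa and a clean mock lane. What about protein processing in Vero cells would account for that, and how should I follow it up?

You can't attribute that pattern to processing in Vero cells, because the trypsin step in your process is enough to explain it. These lots tell you the state of spike in the finished bulk, but not how much was cleaved when the particles left the cells.

Trypsin cuts after arginine and lysine, and spike has an exposed, arginine-rich loop at the S1/S2 boundary, as well as the S2′ site further downstream. An hour at 37°C with 25 μg/mL is a substantial digestion, and β-propiolactone inactivation should not be expected to protect those sites. Cleavage at S1/S2 would remove the roughly 180 kDa full-length band and give S2 near 90 kDa. A further cut at or near S2′ would plausibly give the 70 kDa band, although size alone doesn't establish its identity.

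Cellular furin can also cleave S1/S2, so some of the 90 kDa material may have been present at harvest. The blot cannot distinguish that from the trypsin product. Agreement among three lots doesn't help, since all received the same digestion, and the clean mock lane only supports the bands being viral.

To follow up, compare retained, inactivated samples from the same lots taken immediately before trypsin, immediately after it and after final purification. Include the earliest sample with validated inactivation, as it is closest to the released particles. Add a serine protease inhibitor at sampling and denature promptly. Splitting a pre-trypsin sample and incubating it with and without trypsin will isolate the enzyme's contribution.

Use an S2-specific antibody within its linear range, and calculate the cleaved fraction as S2 fragments divided by those fragments plus full-length spike. I would expect more full-length spike and much less of the 70 kDa band before trypsin. Use the earliest sample for your estimate, remembering that it also includes any cleavage in the medium after release.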